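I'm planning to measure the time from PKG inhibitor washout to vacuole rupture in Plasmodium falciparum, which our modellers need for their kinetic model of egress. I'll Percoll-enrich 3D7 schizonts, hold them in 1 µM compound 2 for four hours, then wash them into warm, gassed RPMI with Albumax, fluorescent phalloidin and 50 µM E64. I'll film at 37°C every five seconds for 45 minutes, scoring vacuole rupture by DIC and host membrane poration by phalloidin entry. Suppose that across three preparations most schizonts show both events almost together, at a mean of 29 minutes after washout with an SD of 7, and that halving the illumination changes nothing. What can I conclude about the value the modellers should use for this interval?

The mean is 29 minutes with an SD of 7, so five-second frames are ample. The film ends a little over two SDs above the mean, which could trim the slow tail, but most schizonts are scored and I expect only a small bias. Halving the light changes nothing, which argues against photodamage, and three preparations make a single poor batch unlikely.

The four-hour hold could affect the parasites, and compound 2 takes time to leave them. But the requested interval starts at washout, so recovery from that block belongs in it, provided the modellers don't treat it as time from PKG activation.

That leaves the medium, which contains 50 µM E64 in every measurement. E64 is convenient because it prevents final rupture of the host membrane while allowing vacuole rupture and poration, keeping the cells in view. That justifies using it to ask whether those earlier events happen. A kinetic model needs something stronger, namely that they happen at their normal speed. A broad cysteine protease inhibitor could delay a step considerably and still leave the same final picture, though results differ between laboratories on whether E64 slows these earlier events.

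Does the near coincidence of the two events reassure me? It fits poration closely following vacuole rupture, but a delay upstream would shift both together. It could also arise if the DIC change becomes obvious only when the host cell leaks. Neither replication nor dimmer light tests for an E64 effect. Half an hour also seems slow for schizonts poised at the PKG step, although that doesn't establish a delay.

I would report 29 minutes as the interval in E64 and not yet give it to the modellers as the uninhibited value. I would split each preparation at washout, film with and without E64 under identical conditions, and score vacuole rupture by the same DIC criterion, since it precedes egress and should remain visible. The modellers should use the distribution without E64. I am confident that the present data cannot establish that value, but unsure how far it will differ.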